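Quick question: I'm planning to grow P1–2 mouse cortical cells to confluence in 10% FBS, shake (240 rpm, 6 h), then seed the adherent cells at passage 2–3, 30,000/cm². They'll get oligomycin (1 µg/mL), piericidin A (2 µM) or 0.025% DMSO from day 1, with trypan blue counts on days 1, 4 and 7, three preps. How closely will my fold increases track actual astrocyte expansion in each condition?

Neonatal cortical cultures grown in serum, shaken and passaged are typically around 90–95% astrocytes or better, so total viable counts should mostly be astrocyte counts.

Trypan blue can't identify cells, though, so could leftover microglia, oligodendrocyte precursors or meningeal fibroblasts supply the growth under the inhibitors? Starting at roughly 5%, they would need to expand about 40-fold in six days to triple the total while the astrocytes stood still. That means doubling almost daily with oxidative phosphorylation blocked, and there is no reason to expect them to outgrow highly glycolytic astrocytes like that. Even if they expanded twice as much as the astrocytes, you would overestimate the fold increase by only about 5%, which is within ordinary counting error. Neurons don't divide and are largely lost on passaging.

Your fold increases should therefore track net astrocyte expansion closely in all three conditions, with counting scatter of roughly 10–20% and differences between preps setting the precision.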